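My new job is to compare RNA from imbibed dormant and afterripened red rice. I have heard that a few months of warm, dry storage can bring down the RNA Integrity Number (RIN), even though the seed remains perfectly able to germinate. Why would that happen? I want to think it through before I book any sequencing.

I can't name the cause, because it hasn't been established. The RNA might break in storage, during soaking or, less probably, during extraction. The effect itself is solid in one red rice at any rate: about two units lost after 16 weeks at 30 °C. My usual cutoff could therefore wipe out that group.

Extraction is the part I can readily test. I'll warn the facility, pilot both lots and, if they differ, repeat both with another starchy-seed protocol, adopting it if it closes the gap. Otherwise I'll sequence both identically, accepting 6–7, and report RIN as confounded with dormancy status.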